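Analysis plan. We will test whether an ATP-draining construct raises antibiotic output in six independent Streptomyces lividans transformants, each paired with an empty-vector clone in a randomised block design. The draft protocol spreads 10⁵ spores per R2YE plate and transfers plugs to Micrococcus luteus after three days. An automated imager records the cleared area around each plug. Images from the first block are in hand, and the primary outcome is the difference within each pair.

A hasty analysis could read matching areas as an inactive construct. Crowding can itself trigger antibiotic production, probably through starvation, so the controls may already be producing. Neither blocking nor precise imaging corrects this.

We will therefore base the primary comparison on new plates carrying about 10³ viable spores each. Because evidence for this density effect is limited and laboratories disagree, we will add plates at 10⁴ and 10⁵ to locate where our controls switch on. Equal zones can conceal chemical differences, so any negative conclusion will require LC-MS of mycelium and agar extracts on one instrument.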